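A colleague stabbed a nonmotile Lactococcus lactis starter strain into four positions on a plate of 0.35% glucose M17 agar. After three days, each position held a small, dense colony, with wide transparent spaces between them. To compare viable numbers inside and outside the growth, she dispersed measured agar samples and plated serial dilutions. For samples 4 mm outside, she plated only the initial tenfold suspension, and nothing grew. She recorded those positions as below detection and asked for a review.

Her procedure and her reading are appropriate. The question to ask of clear soft agar is whether cells could have swum into it. With a swimmer such as Bradyrhizobium diazoefficiens, medium 4 mm beyond the visible edge can carry about 10⁷ CFU/ml, and spaces between colonies about 10⁸. A steep decline assumed from the colony outline then badly underestimates the population, and a longer dilution series is needed.

This starter strain is nonmotile. Its cells multiply where the needle left them, and the colony enlarges only through growth. Even in soft agar, there is no reason to expect a hidden population millimetres away. Plating the least diluted suspension was therefore the sensible choice, and the growth-free plates agree with the organism's biology.

She should keep the result and state the detection limit, which is one colony divided by the product of the plated volume in millilitres and the total dilution. For 0.1 ml of a tenfold suspension, that is 100 CFU/ml of agar. She can calculate the counts within the colonies as usual and complete her comparison.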